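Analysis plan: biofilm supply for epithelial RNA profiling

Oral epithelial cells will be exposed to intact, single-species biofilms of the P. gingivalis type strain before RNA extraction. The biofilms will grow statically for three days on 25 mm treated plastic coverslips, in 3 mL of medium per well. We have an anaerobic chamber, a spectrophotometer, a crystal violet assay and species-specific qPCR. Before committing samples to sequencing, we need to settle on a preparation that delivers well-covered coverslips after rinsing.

Our default inoculum will be A600 0.01. Although heavier seeding helps a broth culture start, it can reduce or prevent biofilm formation on plastic, while 0.01 establishes well despite daily feeding. Support for this pattern is limited, with no known mechanism or threshold, so we will confirm it as follows.

1. We will pre-reduce brain heart infusion containing hemin and menadione for at least 48 hours.
2. Three independent 48-hour anaerobic cultures will each be washed once in PBS, resuspended in that medium and read at 600 nm.
3. Each will be diluted to 0.003, 0.01, 0.03, 0.1 and 0.3, using stock volume = target A600 × final volume ÷ stock A600. For example, 10 mL at 0.01 requires 0.2 mL of a stock reading 0.5. Each dilution will supply one coverslip for staining and one for qPCR, alongside medium-only controls.
4. Plates will remain anaerobic for 72 hours, with about three-quarters of the medium, or 2.25 mL per well, replaced daily.
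5. We will note the turbidity of each well, then rinse its coverslip once, gently, in PBS.
6. We will measure retained crystal violet, subtract the medium-only value and adopt the density with the strongest consistent signal across cultures.
7. We will cross-check that choice by qPCR. These values will not be reported as viable counts, because dead cells and extracellular DNA also contribute.

A turbid well with a bare coverslip suggests failed attachment, and our first response will be to lower the inoculum. A clear well with a bare coverslip suggests failed growth, and we will examine viability and anaerobiosis.

The series will be repeated if the strain, medium, surface or duration changes. Any later work with other species, or with P. gingivalis added to an established streptococcal biofilm, will have its density set separately, since 0.3 can be suitable there.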